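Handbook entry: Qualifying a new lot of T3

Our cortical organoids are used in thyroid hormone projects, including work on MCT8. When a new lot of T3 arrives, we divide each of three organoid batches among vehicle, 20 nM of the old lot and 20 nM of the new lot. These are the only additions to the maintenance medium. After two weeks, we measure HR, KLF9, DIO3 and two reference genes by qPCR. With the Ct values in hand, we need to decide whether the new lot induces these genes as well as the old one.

T3-responsive transcripts report how the tissue responds, which is several steps removed from how much hormone it takes up or breaks down. That gap matters when organoids receive T3 for weeks together with silychristin or iopanoic acid. Either inhibitor can lift expression above T3 alone, so blockade must be judged from reduced T3 depletion in the medium.

These cultures receive only T3 or vehicle, and gene induction is itself the property being tested. Ordinary relative qPCR answers the question.

1. Set an acceptable difference between lots before viewing the results. Base it on normal variation with the old lot, so that the decision is not fitted to the data.

2. Inspect melt curves, technical replicates and negative controls. Contamination or a second product can distort the apparent induction.

3. Confirm that both reference genes are stable across treatments. A shifting reference would bias every target.

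4. For each sample, calculate ΔCt = target Ct − mean reference Ct. This corrects for differences in input.

5. Subtract the mean vehicle ΔCt of the same batch to obtain ΔΔCt, because batches differ in baseline expression. Fold induction is 2^(−ΔΔCt), provided amplification efficiencies are close to 100%.

6. Check that the old lot clearly induces the targets. An unresponsive batch cannot tell you anything about the new lot.

7. Calculate the ΔCt difference between lots within each batch, then its mean and confidence interval across batches. Repeated qPCR wells are not independent cultures.

8. Accept the lot if the intervals lie within your limits, and add batches if they are too wide to decide. If induction is consistently weaker, prepare a fresh stock and repeat before rejecting the lot, since a dilution error would look the same.

Record weaker induction as a weaker T3 response. This decision needs no hormone or metabolite measurements from spent medium.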